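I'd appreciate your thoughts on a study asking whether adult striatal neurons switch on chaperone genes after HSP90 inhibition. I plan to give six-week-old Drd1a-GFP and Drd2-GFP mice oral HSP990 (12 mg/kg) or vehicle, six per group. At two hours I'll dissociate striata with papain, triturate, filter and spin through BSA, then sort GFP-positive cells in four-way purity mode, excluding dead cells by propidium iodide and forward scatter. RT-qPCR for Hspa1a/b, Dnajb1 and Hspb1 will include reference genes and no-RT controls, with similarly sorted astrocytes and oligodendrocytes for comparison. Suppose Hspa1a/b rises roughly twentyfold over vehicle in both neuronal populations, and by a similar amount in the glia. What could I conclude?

The first concern is that glia or their fragments could accompany the sorted neurons and supply the induced RNA. The numbers argue strongly against this. If neurons were unresponsive and glia rose twentyfold, glia would have to supply nearly all the baseline Hspa1a/b RNA in the neuronal samples for those also to rise twentyfold. Even a 10% share would give only about a threefold rise. After purity-mode sorting, contamination could explain the result only if glia expressed vastly more transcript per cell, which comparison of the reference-normalised values across fractions would reveal.

A second concern is that warm papain digestion and trituration can themselves induce heat shock genes. Vehicle cells undergo the same handling, however, so this would mainly raise the baseline and compress the fold change. Prior drug exposure could amplify the response to handling, but two hours is ample for a brain-penetrant HSP90 inhibitor to activate HSF1 and produce transcripts before dissection. Induction arising wholly during preparation is therefore unlikely.

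The justified conclusion is that both Drd1a-expressing and Drd2-expressing striatal neurons in young adult mice strongly induce Hspa1a/b mRNA after systemic HSP990, with a fold response comparable to that of astrocytes and oligodendrocytes. These neurons can therefore switch on at least this part of the heat shock programme. Dnajb1 and Hspb1 must be judged from their own results, and similar fold changes do not establish equal absolute expression, increased chaperone protein or the same response in aged animals.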